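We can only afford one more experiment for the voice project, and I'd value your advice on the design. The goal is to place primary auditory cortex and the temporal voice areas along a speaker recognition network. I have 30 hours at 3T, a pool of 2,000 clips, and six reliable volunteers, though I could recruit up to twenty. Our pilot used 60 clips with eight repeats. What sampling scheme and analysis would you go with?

I'd scan your six reliable volunteers for five hours each, since separating layers depends most on stimulus variety and good individual data.

- Over four sessions, present about 1,000 clips twice, spanning many speakers, plus the 60 pilot clips eight times for testing and noise ceilings. Four-second trials make that under three hours, leaving room for blanks and setup.
- Define primary cortex by anatomy and tonotopy, and voice areas with a separate localizer.
- Estimate responses with GLMsingle and fit voxelwise ridge models for each layer, holding out speakers as well as clips. Also run representational similarity analysis. It penalises features that ridge can ignore, so each can reliably favour different layers.
- Compare each region's performance-weighted depth within each person under both metrics, bootstrapping over speakers. Include spectrotemporal and untrained-network baselines to show what training adds. If the metrics disagree more than split halves do within each, claim only what both support, perhaps just the regions' order.

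Twenty people at 90 minutes is better only if population inference or individual differences matter most. Check reliability after the first session, while you can still trade clips for repeats.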